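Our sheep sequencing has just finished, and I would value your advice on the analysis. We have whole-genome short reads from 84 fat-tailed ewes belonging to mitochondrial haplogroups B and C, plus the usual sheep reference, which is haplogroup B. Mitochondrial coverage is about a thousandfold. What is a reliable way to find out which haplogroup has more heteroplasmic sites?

Most people would align everything to that reference and trust high depth, mapping quality above 30 and a 15% allele threshold. Expect that to push haplogroup C upward, because false mixed calls caused by reference divergence can pass all three safeguards.

Instead, confirm haplogroups on a coding-region tree and obtain complete B and C references near their respective roots. Align every ewe to each in separate, identical runs. Count, filter and compare using each ewe's own haplogroup reference. The mismatched runs will reveal how much bias, if any, your flock would have suffered.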